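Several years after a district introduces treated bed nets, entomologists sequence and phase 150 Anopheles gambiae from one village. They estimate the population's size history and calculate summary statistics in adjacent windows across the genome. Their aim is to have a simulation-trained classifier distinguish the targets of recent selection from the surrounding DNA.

Recently favored alleles may not have fixed. A classifier trained only on completed sweeps misses most partial hard sweeps, however well centered, because it calls them linked and seldom soft. They apparently mimic a completed sweep's flanks.

Therefore, extend the five usual classes with partial hard, partial soft, and a linked class for each. Simulate about 2,000 examples per class under the inferred history, ending partial sweeps at frequencies from 0.20 to 0.99. Expect to recover most partial hard sweeps while largely preserving other accuracy. Reports differ, so test both classifiers on held-out simulations.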